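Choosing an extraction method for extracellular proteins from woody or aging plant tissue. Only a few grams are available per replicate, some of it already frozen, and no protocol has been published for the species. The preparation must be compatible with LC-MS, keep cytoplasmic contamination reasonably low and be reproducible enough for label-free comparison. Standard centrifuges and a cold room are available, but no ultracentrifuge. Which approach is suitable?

I would isolate cell walls and elute them with salt. This works on tough, frozen tissue with ordinary centrifuges. Freeze all samples so that they share the same history.

Grind 2 g finely in liquid nitrogen and thaw into cold 5 mM acetate, pH 4.6, with 0.4 M sucrose, protease inhibitors, 10 mM ascorbate and 0.1 g PVPP per gram of tissue. Pellet at 1,000 × g for 15 minutes, repeat through 0.6 and 1 M sucrose, then wash thoroughly with acetate on 25 µm nylon mesh. Low salt keeps wall proteins bound during washing.

Extract twice with 0.2 M CaCl2 and twice with 2 M LiCl, then pool, concentrate and desalt. Phenol extraction followed by methanolic ammonium acetate precipitation removes pectin and phenolics before digestion. Inject equal peptide amounts from at least four biological replicates, randomized across prep days.

Pilot on your oldest spare tissue, checking browning, yield and the share of signal from predicted secreted proteins. If it turns dark brown, desalting is unlikely to rescue it, so test 10 mM TCEP plus 20 mM DTT in the grinding buffer, readjusted to pH 4.6. TCEP stays active in acid, where DTT alone is weak. Expect some cytoplasmic carryover and loss of freely soluble apoplastic proteins.

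If those soluble proteins are your target, vacuum infiltration and centrifugation at about 1,000 × g is better, but needs fresh tissue and a leakage check such as malate dehydrogenase. If salt yields too little, digest the washed walls directly with trypsin, accepting more background.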